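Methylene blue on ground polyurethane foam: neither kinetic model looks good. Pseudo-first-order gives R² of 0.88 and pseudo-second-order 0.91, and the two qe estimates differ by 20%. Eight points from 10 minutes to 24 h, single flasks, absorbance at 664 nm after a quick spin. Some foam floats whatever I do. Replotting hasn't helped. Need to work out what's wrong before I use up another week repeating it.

Suspect foam in the cuvette first, since spinning won't remove floating fines. Read a sample at 750 nm, where the dye barely absorbs. Signal above the water blank means scattering.

- If it scatters, withdraw through fine stainless mesh, spin again and sample below the surface. Check any filter for dye loss.
- Floating foam also wets slowly. Sieve it, then degas it under water and soak overnight before dosing.
- Keep absorbance below about 1, because methylene blue dimerises.
- Fit untransformed data by nonlinear regression, as linearisation alone can split qe estimates. Without a plateau, neither is reliable.
- Both models start at zero, so a fast initial burst of uptake can distort them. Try first-order with a free intercept and no (0,0) point, treating the rate as apparent if dye depletion exceeds 10%.

Try one day in triplicate at fixed pH, with foam-only and dye-only controls, adding 2 minute, 5 minute and later 48 h readings. If tight replicates still miss these curves, use a diffusion model.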